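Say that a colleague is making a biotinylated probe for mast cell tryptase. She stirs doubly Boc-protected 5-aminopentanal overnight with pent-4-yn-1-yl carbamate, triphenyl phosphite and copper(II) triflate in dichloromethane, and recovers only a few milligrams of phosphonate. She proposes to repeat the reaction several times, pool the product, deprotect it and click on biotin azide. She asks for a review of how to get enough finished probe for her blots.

Replace the aldehyde with 5-azidopentanal. Repeating the double-Boc reaction will keep returning 5% or less, whereas the azide gives around 60–70% with her present partners and catalyst. It is potentially explosive, so she should keep batches small, use a shield, never distil it and remove azide salts first.

She should then free the amine using polymer-supported triphenylphosphine in THF for 72 hours, providing water for hydrolysis, and check on a trial portion that the alkyne and phenyl esters persist. With the side-chain azide gone and unable to compete, she can click on the biotin.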